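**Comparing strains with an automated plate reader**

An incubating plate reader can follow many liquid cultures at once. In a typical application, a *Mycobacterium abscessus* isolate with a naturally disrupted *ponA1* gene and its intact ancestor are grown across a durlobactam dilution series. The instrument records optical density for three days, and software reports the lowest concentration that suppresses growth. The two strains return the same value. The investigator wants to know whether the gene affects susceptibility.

Automated reading still yields a broth MIC, and broth can conceal durlobactam resistance in this species. PonA1 loss may leave that value unchanged or merely doubled while raising the agar MIC more than sixteenfold. The reason is unknown.

Answer the question on solid medium. Spot 15 µL of each culture, at OD600 0.05, onto 7H10 agar containing a twofold series spanning 1–128 mg/L, alongside drug-free and susceptible controls. After five days, divide the variant's MIC by the ancestor's. Treat a fourfold or greater increase, confirmed independently, as reduced susceptibility, whatever the reader showed.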